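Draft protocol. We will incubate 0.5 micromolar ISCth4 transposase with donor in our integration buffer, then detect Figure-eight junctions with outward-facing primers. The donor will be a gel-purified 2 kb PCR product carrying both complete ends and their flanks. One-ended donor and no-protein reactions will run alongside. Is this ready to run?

Comments. Aggregation is the usual fear, but 0.5 micromolar is well below the roughly 3 micromolar where it begins.

You are borrowing conditions from one reaction step for another, and successive steps can favour different forms of DNA. ISCth4 integrates faster into supercoiled targets, yet supercoiled donor can leave end joining undetectable, possibly by hindering bending. That is why plasmid donors are cut before the enzyme goes in. The problem requires DNA that holds supercoils, however, and your PCR product is already linear. Proceed as drafted.

1. Incubate the fragment with transposase, sampling over time.
2. Amplify the reactions and both controls.
3. Look for a product spanning both primer-to-end distances plus 6–8 base pairs.
4. Clone it and match the spacers to the donor's flanks.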